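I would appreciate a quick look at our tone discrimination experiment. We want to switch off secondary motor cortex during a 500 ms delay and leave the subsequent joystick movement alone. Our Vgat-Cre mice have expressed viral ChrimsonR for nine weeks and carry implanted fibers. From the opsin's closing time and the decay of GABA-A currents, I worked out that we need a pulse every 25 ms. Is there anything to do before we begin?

Try 100 ms spacing first, using 2 ms pulses at 2 mW. Cortical suppression can greatly outlast both constants in your calculation, and pulsing every 25 ms risks inhibiting the joystick movement itself, which would masquerade as a delay effect. Evidence for the wider spacing is sparse, so check it with an optrode in awake mice of the same expression age. Compare 500 ms trains at 5, 10, 20 and 40 Hz. Keep the lowest frequency that almost eliminates spiking, provided activity returns quickly relative to the movement period.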